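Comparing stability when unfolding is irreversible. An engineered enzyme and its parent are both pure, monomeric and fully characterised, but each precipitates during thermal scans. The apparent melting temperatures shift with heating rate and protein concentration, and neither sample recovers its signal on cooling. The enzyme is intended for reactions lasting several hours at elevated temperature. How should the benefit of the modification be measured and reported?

Measure the half-life of activity at the intended operating temperature, and report the improvement over the parent. Your scans reflect the kinetics of unfolding and aggregation, so they cannot give equilibrium free energies.

Incubate both enzymes in reaction buffer at the same working concentration, with the pH set at temperature. Use separate tubes in a thermocycler with a heated lid, and take about eight time points over three half-lives. Cool and spin each identically, then assay at 25 °C against an unheated control. Fit a first-order decay if it describes the data, and otherwise report the observed time to 50% activity. Repeat at a tenfold different concentration to see whether aggregation affects the rate.

Next, follow product formation for the full duration of a real reaction, since substrates and products can alter stability. Report initial specific activity and total product per enzyme, because a longer life can be offset by slower catalysis.

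Give both half-lives and their ratio with confidence intervals, ideally from three independent preparations, stating temperature, buffer and concentration. If the variant barely decays, give a lower bound and compare both again 5 to 10 °C hotter.

For screening further variants, the temperature that halves activity in ten minutes is quicker to measure. Your apparent melting temperatures remain useful supporting data when compared at the same stated heating rate and concentration.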